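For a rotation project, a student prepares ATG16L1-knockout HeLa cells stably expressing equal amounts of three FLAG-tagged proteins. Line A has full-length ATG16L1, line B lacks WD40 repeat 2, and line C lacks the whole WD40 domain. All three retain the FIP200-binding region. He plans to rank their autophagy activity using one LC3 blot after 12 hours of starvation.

**What ranking should he expect, and why?**

He should expect A, then C, then B. The seven repeats close into one propeller, and leaving it broken does more damage than removing it. B should have nearly knockout levels of LC3-II and may not bind FIP200 despite retaining the site. Misfolding and steric interference are possible but unproven explanations.

**What could his blot miss, and how should he sample?**

C may respond several hours late yet resemble A by hour 12. He should collect at 0, 1, 3, 6 and 12 hours, including knockout cells. At each time, flux equals loading-normalized LC3-II with bafilomycin minus that without. Early samples expose delay, while late samples separate slow from inactive proteins.

**If C eventually responds, is its resting autophagy normal?**

It may still be as low as the knockout's. He should label with azidohomoalanine for 18 hours, chase for two, and compare untreated lines directly 12 hours later. Greater retention indicates slower degradation. Results for whole-domain deletion differ among laboratories, so he must test this himself.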